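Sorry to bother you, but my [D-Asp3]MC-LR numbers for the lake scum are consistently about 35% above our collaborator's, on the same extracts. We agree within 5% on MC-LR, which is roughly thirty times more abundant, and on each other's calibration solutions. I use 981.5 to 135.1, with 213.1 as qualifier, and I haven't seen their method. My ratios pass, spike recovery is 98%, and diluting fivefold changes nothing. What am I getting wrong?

My best bet is that you're including co-eluting isomers, probably dmAdda variants, which lack a methyl on the Adda backbone. They give both 135.1 and 213.1, so your ratios can pass, and at about 1% of MC-LR they would explain the gap. Your checks rule out calibration and make matrix effects at your end unlikely, but extra signal under the peak would survive both spiking and dilution.

1. Check for these first, since their usual abundance is uncertain. Rerun the scum and standard, quantifying separately on 981.5 to 539.3, 375.2 and 135.1. The variants lack the first two, so those results should agree and fall towards your collaborator's. Peaks at 553.3, 361.2 and 585.3 under yours would support this. If so, quantify on 539.3 and qualify on 375.2. These ions are weaker, so recheck your quantitation limit and lengthen dwell times if needed.

2. [Dha7]MC-LR is another candidate, usually eluting with MC-LR. It shares 135.1 and 539.3, but gives mainly 199.1 in place of 213.1. A 35% excess in the quantifier would lower your qualifier ratio by only about 26%, which passes a 30% window. Requantify your existing data on 213.1, and if the gap closes, you have a good lead. Confirm by adding 199.1 and running a gradient about a third as steep, or trying methanol or a phenyl-hexyl column, ideally with a [Dha7]MC-LR standard. Then quantify the two separately.

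3. Next, consider cross-talk from MC-LR, if it overlaps your peak. It gives both of your product ions, so at a thirtyfold excess, about 1% bleed would explain the gap with normal ratios. Inject MC-LR alone at the level in the scum and watch the 981.5 channels. A signal exactly under MC-LR suggests cross-talk, whereas one at the desmethyl retention time may be an impurity in the standard. Separate the peaks better, lengthen the pause between transitions or put a dummy transition between them.

4. Your collaborator could also be reading low, particularly if that large MC-LR peak or other matrix suppresses their desmethyl signal. Agreement on clean solutions wouldn't reveal this, so ask them to repeat your spike and fivefold dilution.

Before using any instrument time, ask for their transitions, gradient and one scum chromatogram. A selective quantifier such as 539.3 would point to isomers. A second peak beside their [D-Asp3]MC-LR, about a third of its size, would very nearly settle it.

If it's still unresolved, send one extract for high-resolution MS/MS with a slow gradient. Meanwhile, report your result as desmethyl MC-LR, isomers unresolved, quantified as [D-Asp3]MC-LR. You may both be measuring correctly and just counting different things.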